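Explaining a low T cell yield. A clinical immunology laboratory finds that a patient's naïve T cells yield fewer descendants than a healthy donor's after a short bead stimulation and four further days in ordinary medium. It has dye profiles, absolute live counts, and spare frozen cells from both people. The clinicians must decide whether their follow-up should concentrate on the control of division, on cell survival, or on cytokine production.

The decision depends on measuring each person's division burst independently of secreted IL-2. Blockade alone is inadequate because deprived cells die, and a plateau estimated from a few survivors can suggest a division defect where none exists. The remedy is to supply IL-2 along with the blockers. About 30 U/mL exceeds their neutralizing capacity, yet sustains the cells without lengthening the burst.

After 42 hours of activation, remove the beads, wash twice and count. Replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab against CD25, and 31.6 U/mL IL-2, alongside antibodies-only and plain-medium wells. Count daily for four days. Weight each generation i by its live count divided by 2^i. The peak weighted mean of i measures the burst, and the summed weights track survival. Since the recipe rests on one laboratory's experience, confirm that the supplement raises survival without raising division.

A smaller burst in supplemented wells directs attention to division control. Judge survival across all three conditions, because manipulating IL-2 can mask poor production. If the patient differs only in plain medium, examine supernatant IL-2 and surface CD25 first.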